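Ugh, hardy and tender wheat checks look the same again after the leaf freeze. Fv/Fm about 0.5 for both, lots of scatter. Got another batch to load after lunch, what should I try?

Seed the leaves with ice this afternoon. My best bet is uneven supercooling, where some leaves freeze and others escape, giving a scattered average of 0.5 regardless of variety. Lay the segments on damp paper in thin bags or tubes, with a little crushed ice touching each cut end. Hold at -2 °C for an hour, check that the paper has frozen, then cool at about 2 °C per hour.

Before loading, plot the individual readings from the last batch. A split between values near 0.8 and very low ones, in both checks, points to supercooling. If damage follows shelf position, suspect freezer gradients. Either way, mix both checks within each rack, keep them away from the walls and fan, and put a temperature probe among the samples.

The other main suspect is hardening, because unhardened hardy and tender wheats can look much alike. They need at least four to six weeks at 2 to 5 °C, and several warm days can undo much of that. If your plants missed out, today's run won't separate them well, so save the material and harden it first. Even that may not be enough for fluorescence, possibly because chloroplast membranes need natural frost before they reflect the plant's hardiness. If you have field plots and cold winters, try undamaged leaves in late winter, after weeks of frost and before spring growth.

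If you have enough leaves, pull sets at -6, -9, -12, -15 and -18 °C, with six to eight leaves per check at each, since one temperature can miss the gap between them. Use the middle of the youngest fully expanded leaf and keep some unfrozen controls in the fridge. Thaw overnight at 4 °C, allow 24 hours moist in dim light at room temperature, then dark-adapt for 30 minutes and read. Fv/Fm straight after thawing can understate injury. The controls should be near 0.8, and if they're low too, look at drying, handling or prior stress. If you can record OJIP curves, also compare reaction center density, trapping and electron transport per leaf area (RC/CS, TRo/CS and ETo/CS), which tend to track wheat survival better than Fv/Fm.

If properly hardened, ice-seeded checks still overlap at every temperature, run electrolyte leakage on the same material. Separation there means the fluorescence readout is the weak point. If that also fails, verify the seed lots and test crown regrowth.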